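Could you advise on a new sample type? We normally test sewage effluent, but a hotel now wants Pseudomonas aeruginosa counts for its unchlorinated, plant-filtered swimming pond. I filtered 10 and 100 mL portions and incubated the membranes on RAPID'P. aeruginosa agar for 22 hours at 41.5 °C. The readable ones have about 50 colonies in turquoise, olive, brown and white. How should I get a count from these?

Include blue, green, brown and mixed shades, because true colonies are usually brown-tinged. In effluent, purely blue or green ones are even mostly other species. Membranes also support bacteria that cannot grow directly on this agar, so restreak every candidate onto it, incubate as before, and count those returning with a target colour. This cheap confirmation retains nearly all P. aeruginosa. Roughly a quarter of effluent picks fail, and you should expect somewhat fewer failures from ponds. Evidence for naturally contaminated ponds is thin, so check your first batch by MALDI-TOF, with non-selective backups for failures.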